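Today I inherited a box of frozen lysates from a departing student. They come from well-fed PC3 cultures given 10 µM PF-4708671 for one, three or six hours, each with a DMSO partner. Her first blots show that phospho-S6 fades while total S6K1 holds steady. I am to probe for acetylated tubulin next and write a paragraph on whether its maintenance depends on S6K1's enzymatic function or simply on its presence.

The standard logic says that an inhibitor removes activity and leaves everything else intact, but that overlooks the phosphate on S6K1 itself. With this compound, Thr389 becomes more heavily phosphorylated, the reverse of what mTORC1-suppressing stress does. A steady total band could hide a shrinking supply of the dephosphorylated, cytoplasmic form suspected of sustaining acetylation. So I anticipate progressively weaker acetylated bands, and I must not write that this proves a need for catalysis.

I'll add phospho-Thr389, total S6 and total α-tubulin to the blots. At each time, I'll normalize acetylated to total tubulin and divide by the DMSO partner's value. The signature to look for is Thr389 going up as phospho-S6 and acetylation go down. Fresh cultures can supply a three-hour titration and a starvation control, in which both phosphosites should fade as acetylation grows.

My paragraph will call the explanation tentative, since it has little direct support. Fractionation, drug treatment of S6K1-deficient cells, and rescue with kinase-dead and Thr389 variants are how I would test it.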